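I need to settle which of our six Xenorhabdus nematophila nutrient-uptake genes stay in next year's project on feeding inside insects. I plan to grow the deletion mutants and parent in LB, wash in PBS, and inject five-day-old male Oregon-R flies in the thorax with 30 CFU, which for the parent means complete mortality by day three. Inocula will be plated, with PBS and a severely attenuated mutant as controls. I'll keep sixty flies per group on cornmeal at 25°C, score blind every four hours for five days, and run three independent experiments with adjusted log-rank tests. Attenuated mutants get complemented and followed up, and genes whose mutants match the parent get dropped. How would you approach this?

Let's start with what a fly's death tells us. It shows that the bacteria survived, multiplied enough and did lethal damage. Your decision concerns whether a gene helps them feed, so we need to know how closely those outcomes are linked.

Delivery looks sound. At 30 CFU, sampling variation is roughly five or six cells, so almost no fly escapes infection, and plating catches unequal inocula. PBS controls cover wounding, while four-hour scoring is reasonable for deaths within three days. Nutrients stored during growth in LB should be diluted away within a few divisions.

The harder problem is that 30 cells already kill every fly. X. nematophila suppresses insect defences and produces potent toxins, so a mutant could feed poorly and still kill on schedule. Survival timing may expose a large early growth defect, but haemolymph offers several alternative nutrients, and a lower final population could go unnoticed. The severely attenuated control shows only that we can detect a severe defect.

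Under what conditions would a moderate feeding defect change a fly's fate? It should matter most when the contest between bacterial growth and host defence is close, so that slower growth lets the fly hold out longer or survive. Thirty cells sounds few, but with no survivors we cannot tell how far above that point you are. Three experiments at the same dose could simply repeat the same false match, and you would drop a useful gene.

Is there room to go lower? At a mean of 10 CFU, Poisson variation is about a third and almost every fly still receives bacteria. At 3 CFU, about one in twenty receives none, which would muddy the meaning of survival. So a threefold reduction is workable.

I would make one change. Titrate the parent downward until roughly 5–10% of flies survive, trying 10 CFU first, then compare all six mutants with it at that dose as well as at 30 CFU. Your plated inocula will show whether doses match, and five days allows for later deaths. Keep any gene whose mutant kills later or less often at either dose, and drop only those that match at both.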